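An assay often needs only a small piece of a specimen, and that piece may be tougher than the whole. Microbiologists may avoid formalin when staining a loose bacterial capsule, fearing damage to the sites that antibodies recognize. Yet polyclonal antibodies can still bind, and the signal can improve, probably because fixation keeps the capsule from washing away.

Pharmacologists may fear that the same fixative will drain drugs from a rat's eye. Pigmented eyes can lose surprisingly little during brief fixation, for unexplained reasons, and become easier to dissect cleanly. In each case, caution rules out the more informative measurement.

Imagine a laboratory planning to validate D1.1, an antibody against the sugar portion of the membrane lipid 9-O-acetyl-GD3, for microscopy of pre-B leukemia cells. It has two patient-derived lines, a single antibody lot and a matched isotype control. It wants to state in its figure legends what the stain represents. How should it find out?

Here the step likely to be shunned is the Western blot, which separates detergent-treated proteins and seems no place to seek a lipid's delicate sugars. Those sugars correspond to the capsule and the drug. Presume them lost, and any proteins bearing them go unnoticed, with their fluorescence credited to the lipid.

Protein-bound 9-O-acetyl sialic acid actually can survive electrophoresis and transfer. In pre-B leukemia extracts D1.1 detects numerous proteins, probably through similar sugars, including bands near 75 and 100 kDa, the latter attributed to sialylated nucleolin. The laboratory should lyse both lines in 1% Triton X-100 at pH 7.4 and probe neighboring strips with D1.1 and anti-nucleolin. It should label its images "D1.1 reactivity" and identify the lipid separately by mass spectrometry, avoiding alkali.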